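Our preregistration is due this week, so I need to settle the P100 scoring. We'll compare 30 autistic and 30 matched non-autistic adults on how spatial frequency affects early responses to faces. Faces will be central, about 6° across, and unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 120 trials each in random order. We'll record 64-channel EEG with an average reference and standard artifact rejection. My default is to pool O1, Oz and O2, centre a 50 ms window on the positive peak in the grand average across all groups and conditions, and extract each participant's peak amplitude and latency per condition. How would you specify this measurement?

The measurement must capture the same component in every condition without favouring either group. Choosing the window from equally sized, pooled groups avoids selecting for a group difference, and random order spreads fatigue across conditions. The average reference subtracts some occipital signal, but does so through the same montage for everyone.

Filtering, however, changes the waveform as well as the facial information. Even with luminance and contrast matched, fine detail at the fovea tends to evoke a strong early negativity, largest near Oz and extending towards 100 ms, with a later positive peak. Coarse patterns tend to evoke an earlier positivity, although labs' results with filtered faces differ on both polarity and which peak comes first. A pooled window is therefore likely to follow the unfiltered and low-pass responses, while catching the high-pass response in its negativity or still rising. Its maximum could then be a window edge, and a group difference in that negativity could be misread as a P100 effect. Widening the window would not remove this overlap. Lateral occipital sites should reduce it, and separate windows would accommodate the delay.

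Peak picking also measures noise, since noisier averages have larger maxima. If artifact rejection leaves fewer trials in one group, that group's peaks will be inflated, particularly where the response is weak. Mean amplitude avoids this bias, and fractional-area latency is generally more stable than peak latency.

The preregistration should therefore specify a PO7/PO8 pool, with a separate 50 ms window for each condition, centred on the largest positive local peak between 70 and 170 ms in that condition's grand average across both groups. Each participant is scored for mean amplitude and 50% positive-area latency. If a condition has no such peak, its amplitude is taken from the unfiltered window and reported as early voltage, without a P100 label. Latency is left missing for that condition and for any individual waveform with no positive area.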